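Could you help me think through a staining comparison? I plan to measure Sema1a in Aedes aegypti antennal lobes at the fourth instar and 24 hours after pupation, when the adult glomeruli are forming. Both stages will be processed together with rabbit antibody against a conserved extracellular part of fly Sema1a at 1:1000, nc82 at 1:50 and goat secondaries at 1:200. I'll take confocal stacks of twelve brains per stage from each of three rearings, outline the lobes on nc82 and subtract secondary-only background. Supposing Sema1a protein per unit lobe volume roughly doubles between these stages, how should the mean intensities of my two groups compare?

Let's ask what this stain relies on in the fly: an epitope the antibody recognises, tissue it can penetrate, and an nc82 signal that marks the neuropil. Then we can see whether mosquito brain supplies those things.

The antibody might bind other mosquito proteins, and our secondary-only control wouldn't reveal that. However, it targets a conserved region in another dipteran, which makes recognition of Sema1a likely. If stage-independent stray binding contributed a fifth of the larval signal, a doubling would read as 1.8-fold. Even stray binding equal to the specific larval signal would leave 1.5-fold. Erasing the difference would take overwhelming cross-reaction or an opposing developmental change, and nothing here suggests either. Staining knockdown tissue would be useful confirmation of specificity.

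We should also consider that the pupal lobe is larger, so antibody penetration and light loss could dim its centre. These are still small, dissected insect brains, with lobes roughly tens of micrometres across, well within ordinary whole-mount imaging. We would expect modest attenuation at most. Because nc82 marks synaptic neuropil, we can outline the lobe before its glomeruli are mature, and taking a mean over that volume keeps growth itself from inflating the signal.

With identical, unsaturated acquisition settings, we should see a background-subtracted mean about twice as high in the 24-hour pupae as in the fourth instar larvae, perhaps slightly less because of residual nonspecific staining.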